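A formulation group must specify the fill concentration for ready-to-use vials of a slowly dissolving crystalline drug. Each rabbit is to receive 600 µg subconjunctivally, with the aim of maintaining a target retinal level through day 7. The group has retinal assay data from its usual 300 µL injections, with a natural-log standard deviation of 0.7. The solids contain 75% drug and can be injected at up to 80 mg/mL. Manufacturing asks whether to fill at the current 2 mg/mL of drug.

Fill concentration fixes injection volume, so the answer depends on how volume affects retinal levels.

Dissolved drug can enter the sclera or be carried off by conjunctival blood and lymph. In a simple model, call the effective rate constants for depot loss by these routes a and b. If a dose D stays in place after injection, the amount remaining at time t is D × exp[−(a + b)t]. Delivery into the eye then runs at a × D × exp[−(a + b)t].

The argument for a large bleb notices only that spreading raises a. Spreading may raise b too. The inward share, a/(a + b), then need not improve, while the depot empties sooner. Reflux would also reduce D. This model is untested, but it shows how a compact depot can give higher late levels. Provisionally expect 3- to 20-fold more from a volume 20- to 100-fold smaller.

1. Find the minimum volume. Solids mass is dose divided by loading, so volume is 600 µg/(0.75 × 80 µg/µL) = 10 µL. The candidate fill is therefore 60 mg/mL of drug.

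2. Assay what leaves the needle to confirm reproducible dosing. Inject posteriorly and record reflux.

3. Compare 10 with 300 µL, changing only the saline.

4. For 80% power at two-sided 5% significance, use about 1 + 16(s/ln R)² animals per group. With standard deviation s = 0.7 and fold difference R = 3, that is eight.

5. Make the assay sensitive enough for the dilute group and include active metabolites. If the drug binds melanin, use pigmented rabbits and separate retina from choroid and pigment epithelium.

6. Assay the injection site early and late. An immediate deficit suggests reflux or underdosing, whereas a steeper fall suggests faster clearance.

Specify the concentrated fill once this comparison supports it and the retinal target is met. The evidence is too thin to supply a scaling law or an optimal volume.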